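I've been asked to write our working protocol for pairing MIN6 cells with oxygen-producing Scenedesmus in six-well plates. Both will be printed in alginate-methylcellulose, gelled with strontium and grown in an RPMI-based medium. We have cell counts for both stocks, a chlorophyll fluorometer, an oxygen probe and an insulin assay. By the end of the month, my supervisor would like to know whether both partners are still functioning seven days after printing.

The outcome may hang on the first minutes after gelling. Adding culture medium right away is the natural move, but it can kill the algae with no immediate sign. They need five minutes in their own TRIS-phosphate (TP) medium first, so I'll build the day around that.

1. I'll make TP with 0.75 g/L sodium nitrate instead of ammonium chloride, which would harm the MIN6 cells.
2. I'll blend three volumes of RPMI with one of TP, keeping serum, supplements and algal trace elements at full strength. Ampicillin at 100 µg/mL replaces penicillin/streptomycin, which harms algae.
3. I'll print an algal border close to each cell patch, with minimal contact, as touching may reduce algal survival.
4. I'll crosslink in 70 mM SrCl₂ for ten minutes and aspirate.
5. **I'll cover each print completely with TP at once and leave it for five minutes.** A hurried wash gives little protection, and plain buffer is an untested substitute.
6. I'll exchange the TP for the blend and incubate at 37 °C and 5% CO₂ under 590–660 nm light at about 100 µmol photons/m²/s. Continuous white light can kill most beta cells within a day.

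No one knows why step five works, and our strain may differ, so I need soaked, unsoaked and TP-only algal prints side by side. On days one, four and seven, I'll note greening and calculate Y(II) = (Fm′ − F)/Fm′, with F the steady signal under illumination and Fm′ the saturating-pulse maximum. Soaked prints may lag until days four to seven, so I'll use the oxygen probe before discarding any.

Finally, I'll run live/dead staining on soaked and unsoaked MIN6 patches. The insulin stimulation index is only a ratio, and a few survivors could make it look respectable.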